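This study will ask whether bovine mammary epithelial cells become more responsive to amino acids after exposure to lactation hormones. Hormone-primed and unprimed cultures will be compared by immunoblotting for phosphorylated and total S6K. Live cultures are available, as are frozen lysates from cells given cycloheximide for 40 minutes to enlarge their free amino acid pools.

The natural first move is to compare the frozen lysates. However, cycloheximide may activate mTORC1 partly by draining NPRL2, a component of its inhibitor GATOR1. Overexpressed, tagged NPRL2 halves in roughly 15 minutes in human cells, while bovine turnover needs checking.

Our primary comparison will instead use fresh cultures starved for 50 minutes and refed amino acids for 10, measuring phospho-T389/total S6K against mock-refed controls. The stored samples will count only as responses to translation arrest, unless a time course shows amino acids and phosphorylation rising with NPRL2 still intact at 40 minutes.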